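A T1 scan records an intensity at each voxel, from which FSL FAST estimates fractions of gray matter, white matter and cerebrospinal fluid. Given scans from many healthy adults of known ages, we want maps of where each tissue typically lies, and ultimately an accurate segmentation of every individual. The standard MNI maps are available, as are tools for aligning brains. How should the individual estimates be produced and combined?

At an aligned voxel, write person i's estimated tissue fraction schematically as

sᵢ = tᵢ + b + eᵢ,

where tᵢ is the truth, b is shared error, and eᵢ is zero-mean individual error. Averaging gives

mean(s) = mean(t) + b + mean(e).

Adding people shrinks the last term but leaves b untouched. MNI priors contribute to b even through initialization, because an iterative fit can depend on where it starts. Hence the first segmentation should use no priors. Other shared errors can remain, so inspect it.

Next, mean(t) varies with age. Hence we form five- or ten-year bands, build each a template by repeated registration and averaging, and average the warped, prior-free partial volume maps by tissue.

Finally, a prior used only at initialization supplies no direct spatial information to the final classification. Hence we register the band's maps to each person and resegment with `-P` as well as `-A` and `-a`.

This argument does not give the size of b. Establishing the gain requires held-out manual labels, with gray and white matter scored separately.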